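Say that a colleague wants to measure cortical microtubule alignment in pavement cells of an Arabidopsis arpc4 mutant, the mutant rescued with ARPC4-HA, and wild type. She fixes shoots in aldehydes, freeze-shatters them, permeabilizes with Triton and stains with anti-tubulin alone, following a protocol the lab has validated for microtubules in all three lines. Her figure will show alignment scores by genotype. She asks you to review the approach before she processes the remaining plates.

Her approach is sound. The tagged line and the Triton bring to mind a real problem: when ARP2/3 itself is immunostained in freeze-shattered pavement cells, it should be expected to wash out in detergent unless the shoots are pre-fixed with the crosslinker MBS. That matters when a conclusion depends on seeing the complex.

Her only primary antibody, however, is against tubulin. ARPC4-HA is there to rescue the mutant, and it has done that job in the living plant before fixation begins. Whether it remains on the slide has no bearing on her alignment scores. The structure she needs to preserve is the microtubule array, and her protocol is already validated for that in each genotype.

She can carry on in the usual order.

1. She should harvest shoots of the same age, grown under the same conditions, and use leaves from the same position.
2. She should fix all three lines in her usual fresh aldehyde mixture for the established time, and then wash them.
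3. The tissue is blotted, frozen between slides in liquid nitrogen and shattered between cold blocks.
4. The fragments are permeabilized and blocked as her protocol specifies.
5. Anti-tubulin goes on at the validated dilution, followed by washes, the fluorescent secondary antibody and the final washes.
6. She should mount the fragments and collect cortical stacks at consistent settings, choosing cracked cells, since antibodies do not enter the others.
7. With genotype labels hidden, she should score alignment in comparable regions of the cells.
8. She should average the cells within each plant and compare genotypes with plants as the replicates.

The review calls for no changes. She should process the remaining plates with her existing protocol and make the figure.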